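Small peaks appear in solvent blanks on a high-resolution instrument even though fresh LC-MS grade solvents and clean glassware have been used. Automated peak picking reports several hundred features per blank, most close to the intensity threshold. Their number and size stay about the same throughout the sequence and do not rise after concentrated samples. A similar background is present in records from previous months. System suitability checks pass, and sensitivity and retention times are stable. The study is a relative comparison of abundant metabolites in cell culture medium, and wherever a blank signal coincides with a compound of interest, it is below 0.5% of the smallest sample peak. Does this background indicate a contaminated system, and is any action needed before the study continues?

This is normal background, and the study can continue without cleaning. High-resolution instruments detect trace ions even from clean solvents and tubing, and peak picking near the threshold adds noise features. A contamination or carryover problem would usually show as growing signals, increases after concentrated samples or declining performance. At below 0.5% of the smallest sample peak, the overlap is negligible for this comparison.

Keep running blanks in each batch and apply a routine filter, such as retaining features at least five times higher in samples than in blanks. Saving a typical blank as a reference will make any future change easy to spot.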